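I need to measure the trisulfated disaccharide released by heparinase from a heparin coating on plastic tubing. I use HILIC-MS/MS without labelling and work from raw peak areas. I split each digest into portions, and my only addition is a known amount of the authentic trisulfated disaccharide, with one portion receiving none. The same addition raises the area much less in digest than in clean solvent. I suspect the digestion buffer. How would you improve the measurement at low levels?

I would treat this as matrix suppression. A different concern applies when every vial receives a fixed dose of a structural analogue, such as ΔUA,2S-GlcNCOEt,6S. Background from that compound can obscure small amounts of the analyte most like it. You add only the target itself, in amounts that your calculation accounts for, so there is no analogue background to pursue.

Start by preparing equal amounts of authentic disaccharide in solvent and in digestion buffer, with matching acetonitrile content. A weaker response in buffer supports your suspicion. Reduce nonvolatile salts, or use an ammonium acetate buffer that keeps the calcium your enzymes need, and confirm that digestion is still complete. If you introduce a desalting step, measure recovery through it.

Then continue with standard addition. Keep final volumes equal, fit area against added amount within the linear range, and divide the intercept by the slope to obtain the amount originally in each portion. Carry uncoated tubing through as your procedural blank, and check precision with replicates near the lowest level you intend to report.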